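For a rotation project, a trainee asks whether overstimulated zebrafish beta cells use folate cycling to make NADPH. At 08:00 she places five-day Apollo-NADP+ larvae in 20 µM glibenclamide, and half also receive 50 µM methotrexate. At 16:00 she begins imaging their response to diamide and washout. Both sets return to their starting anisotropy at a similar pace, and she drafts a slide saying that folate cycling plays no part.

The methotrexate has been present since 08:00, throughout the adaptation.

Why does that weaken her conclusion? Lengthy exposure may inhibit NAD kinase, so the surplus NADP+ that would expose a folate block never accumulates. Confirming this inferred mechanism requires pool measurements.

How should she reschedule? She should still start glibenclamide at 08:00, allowing adaptation, but delay methotrexate or vehicle until 15:00 and image at 16:00.

Which result would reveal folate involvement? Final anisotropy minus baseline should be more negative with methotrexate than with vehicle. Half-time, measured against each fish's own recovery, should remain similar.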